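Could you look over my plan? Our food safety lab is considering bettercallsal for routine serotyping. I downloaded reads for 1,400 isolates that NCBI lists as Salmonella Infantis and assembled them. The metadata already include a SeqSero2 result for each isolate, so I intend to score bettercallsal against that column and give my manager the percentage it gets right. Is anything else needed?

Run SeqSero2 yourself before scoring anything. NCBI's result and yours can differ despite the shared program name. Allow for several percent to change, mostly toward one serovar, which could explain most of bettercallsal's apparent mistakes. Evidence for that rate is narrow and the cause is unknown, so measure it.

Add SISTR, keeping its antigen, cgMLST and overall calls separate. For each pair of sources, divide matching calls by isolates compared. Sort conflicts by alternative serovar and antigen, counting incomplete formulas separately. Set aside likely mixtures, which show multiple bettercallsal serovars and SISTR warnings.

Next, build a tree of the disputed locus (fliC, fljB or rfb), including undisputed Infantis and confirmed references for each alternative. Cluster cgMLST allele profiles and, separately, gene content. Relabel a group when your calls, the tree and the clustering all contradict NCBI. SISTR's cgMLST label should not overrule them, since it merely names the nearest reference.

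If only genome similarity supports renaming, mark the group unresolved and score with and without it. Give your manager concordance figures, because bettercallsal's reference labels also come from NCBI and cannot establish accuracy.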